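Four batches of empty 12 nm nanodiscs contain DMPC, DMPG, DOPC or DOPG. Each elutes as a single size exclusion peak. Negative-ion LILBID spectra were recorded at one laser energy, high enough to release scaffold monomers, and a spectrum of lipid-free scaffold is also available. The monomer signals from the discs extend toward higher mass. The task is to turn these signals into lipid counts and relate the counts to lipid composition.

The natural first model gives PG a fixed bonus for charge and hydrogen bonding. To see what that model requires, consider how the peak forms.

A scaffold of mass M carrying n lipids of mass m appears, after charge correction, at M + nm. Averaging over ions gives

mean n = (centroid − M) / m.

Because n varies between ions, the peak also widens, by m for each additional step in its range. Subtracting the bare protein's width gives a practical count,

N = (loaded width − bare width) / m,

using full widths at half maximum. N measures spread and need not equal the mean. Check it against resolved adducts.

A headgroup bonus would put PG above PC in both pairs. Yet the scaffold wraps around lipid tails, which may be why no bonus appears. Group the samples by chains first. Expect DOPC and DOPG to tie, DMPC to stay almost as high, and DMPG to fall to a little over half.

That pattern is empirical, and its mechanism is untested. Replicate small differences, and note that these samples cannot separate chain length from unsaturation.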